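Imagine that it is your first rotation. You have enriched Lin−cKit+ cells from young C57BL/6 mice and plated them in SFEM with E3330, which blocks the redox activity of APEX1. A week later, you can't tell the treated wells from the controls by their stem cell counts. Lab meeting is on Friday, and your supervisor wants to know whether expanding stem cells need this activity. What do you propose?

Most of you would add more drug, and you might still see nothing. I want you to change the medium. APEX1 redox activity supports basal interferon-response gene expression. In an albumin-containing medium like yours, cells differentiate and pour out inflammatory cytokines that may stand in for that signal.

So run vehicle and inhibitor from each mouse in both SFEM and polyvinyl alcohol medium, or PVA, which keeps those cytokines low. Use F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Titrate around 5 µM E3330, and plan for losing about half the yield in PVA.

On days three and seven, count absolute Lin−Sca-1+cKit+CD150+CD48− cells, since percentages can climb while numbers drop. Call inhibitor over vehicle R. If log R in PVA minus log R in SFEM is reliably negative across mice, SFEM understated the effect. Confirm it with APX2009.

We are less sure why this happens. Albumin might also bind the drug, so measure the free concentration. And transplant before you claim anything about function.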